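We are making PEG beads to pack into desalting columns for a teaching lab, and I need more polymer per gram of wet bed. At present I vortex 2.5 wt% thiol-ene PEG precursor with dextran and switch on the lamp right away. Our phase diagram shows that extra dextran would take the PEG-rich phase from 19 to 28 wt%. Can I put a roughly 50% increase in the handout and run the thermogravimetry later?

That figure would promise a gain that may never appear. Immediate curing seems to trap partly blended phases, so bed polymer content follows overall PEG, which you have left unchanged.

Instead, make 2.5, 3.9 and 5.2 wt% PEG batches, all comfortably two-phase with excess dextran-rich phase, and cure them equally promptly. Measure polymer per wet mass by thermogravimetry after identical washing, swelling and packing. Fit a line with an intercept against overall PEG and interpolate, expecting less than proportional gains. Evidence is sparse, so also test your extra-dextran recipe before printing anything.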